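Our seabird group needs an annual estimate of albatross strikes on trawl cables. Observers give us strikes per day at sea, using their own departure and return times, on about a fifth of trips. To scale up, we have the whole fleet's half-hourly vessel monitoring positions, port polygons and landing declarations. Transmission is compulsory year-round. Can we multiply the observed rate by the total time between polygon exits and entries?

You need sea days that match the observers' dock-to-dock days. Compulsory reporting can still leave something like one trip in eight without a port fix at its start or finish. When a whole visit goes unrecorded, polygons count days alongside as exposure and inflate your strike total. Dropping flagged trips removes real exposure instead.

Filter out speeds above 14 knots, examine gaps near ports, and size each port's zone to exclude fishing and passing traffic. Then test each silence. A vessel lost 6 nautical miles out and found 12 miles out needs two hours at 9 knots for the visit, so a 20-hour silence leaves 18 spare. If it was inbound before and outbound after, split there and seek a matching declaration. Calibrate the required spare time port by port.

Here, arrival is 40 minutes after the earlier fix and departure is 80 minutes before the later one. For wide zones, use mean dock-to-boundary times by port and direction.

Remove fragments of four fixes or fewer, check against observed trips to about an hour, and multiply the summed days by your rate.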